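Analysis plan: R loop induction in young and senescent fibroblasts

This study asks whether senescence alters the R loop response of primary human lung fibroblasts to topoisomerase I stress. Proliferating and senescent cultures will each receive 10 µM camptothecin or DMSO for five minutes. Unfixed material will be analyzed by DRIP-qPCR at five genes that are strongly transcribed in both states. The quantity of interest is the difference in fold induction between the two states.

The primary analysis will use only cultures allowed to reseal their DNA before lysis. After dosing, all dishes will be rinsed with PBS, held in drug-free medium at 37°C for 15 minutes, and scraped into room-temperature SDS/proteinase K.

Direct lysis is unsuitable because it denatures trapped Top1, leaving nicks that likely destabilize nearby hybrids during extraction. DMSO controls cannot correct a loss concentrated in treated cells, and whichever state traps more Top1 could falsely appear less responsive.

Each gene's percent input will be divided by that of a hybrid spike-in added before immunoprecipitation. We will compare log2 camptothecin-to-DMSO ratios between states, labeling results with both exposure and recovery times.

The interval is not established for fibroblasts. A pilot will therefore compare direct and delayed lysis in both states and measure residual cleavage complexes by potassium-SDS precipitation. If complexes persist, we will adopt the shortest common interval that brings them near baseline. Because hybrids may shift during recovery, claims about the exact end of exposure will require R-ChIP on cells crosslinked at that moment.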